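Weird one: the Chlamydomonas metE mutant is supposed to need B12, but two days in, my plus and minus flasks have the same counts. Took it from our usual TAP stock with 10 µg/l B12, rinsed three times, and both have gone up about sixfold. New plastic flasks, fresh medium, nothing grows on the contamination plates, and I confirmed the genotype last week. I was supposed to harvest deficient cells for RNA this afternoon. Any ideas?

Most likely the cells are still living on stored B12. Your 10 µg/l stock is a large excess, rinsing doesn't remove what's inside them, and sixfold growth is under three doublings. I wouldn't harvest today as deficient, because the RNA will probably look replete.

- This afternoon, dilute both cultures to about 1 × 10⁵ cells/ml in their respective fresh media. Count daily and dilute again before they get dense, so that acetate or light doesn't run short first. Allow several more days.
- Harvest when the minus culture clearly slows while the plus is still exponential, at similar densities and the same time of day. Don't wait for bleaching, which adds general stress responses.
- To confirm limitation, split off some minus culture and add B12 back. It should outgrow the untreated portion within a day or two, and you can freeze RNA pellets while you wait.
- If there's still no difference after about ten total doublings, suspect B12 in a shared stock solution, or bacteria that don't grow on your plates. Remake the TAP from separate stocks, check under the microscope and restart from a single colony.

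For future runs, preculture at about 200 ng/l B12 so that depletion comes sooner and more reproducibly. Starting that today also gives you a backup.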